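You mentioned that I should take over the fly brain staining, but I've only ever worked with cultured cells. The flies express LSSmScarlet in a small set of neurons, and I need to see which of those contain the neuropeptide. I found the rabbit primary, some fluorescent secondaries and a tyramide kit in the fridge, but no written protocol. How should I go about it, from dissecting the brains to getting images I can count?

Use ordinary whole-mount immunofluorescence. Save the tyramide for very weak staining, and then skip its peroxide block, since even 0.3% can erase LSSmScarlet fluorescence. The reaction buffer's much weaker peroxide may or may not be tolerated, so image a test brain before and after.

1. Practise on spare flies, then dissect about ten brains in cold PBS, removing the tracheae.
2. Fix in 4% paraformaldehyde for 20 minutes at room temperature.
3. Wash three times for 20 minutes in PBS with 0.3% Triton, then block for an hour in 5% normal serum.
4. Add primary, initially 1:500, for two nights at 4°C, keeping some no-primary controls.
5. Wash, add far-red anti-rabbit at 1:500 for two nights, and wash again.
6. Mount in antifade with spacers.
7. Collect sequential confocal stacks at 40x in 1 micron steps, exciting LSSmScarlet at 488 nm and collecting around 600 nm.

Mark reporter cell bodies first, then score peptide slice by slice, because projections create false overlaps.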